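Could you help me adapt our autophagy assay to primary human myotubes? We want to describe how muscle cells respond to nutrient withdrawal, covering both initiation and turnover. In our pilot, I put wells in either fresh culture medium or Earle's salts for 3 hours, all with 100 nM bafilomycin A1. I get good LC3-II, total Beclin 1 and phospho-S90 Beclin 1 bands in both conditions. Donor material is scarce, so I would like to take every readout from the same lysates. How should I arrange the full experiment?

You can share lysates between readouts, but you must spend some material on wells without bafilomycin. At your dose and timing, the inhibitor can switch on S90 phosphorylation in well-nourished cells. Your fed band may therefore be drug-induced, and using it as the baseline could hide much of the starvation response. The evidence comes from a few cancer lines, so you will need to establish the effect's size in myotubes.

1. **Use four conditions per donor.** Include fed, fed plus inhibitor, starved, and starved plus inhibitor. Expect LC3-II to be highest in the last. Phospho-S90 may rise in all three relative to untreated fed cells, but those increases need not be equal or additive.

2. **Read initiation from the untreated wells.** Divide phospho-S90 by total Beclin 1 to obtain P, and report P(starved)/P(fed). Give P(fed plus inhibitor)/P(fed) as a separate drug effect.

3. **Reserve two more fed wells.** Pretreat both with 5 mM N-acetylcysteine for 1 hour, then add bafilomycin to one. If the scavenger prevents the increase, reactive oxygen species are the probable link. Support for that mechanism is slim, so the check is worthwhile. Leave the antioxidant out of your main wells, where it could alter autophagy.

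4. **Read turnover within each medium.** Normalize LC3-II to loading and subtract the untreated value from the treated one. Compare the result with p62 loss in untreated wells. Because mimicking S90 phosphorylation increases basal autophagy, the inhibitor could exaggerate fed flux, although this has not been shown.

5. **Settle the timing on your first donor.** If the drug effect approaches the starvation effect, shorten the inhibitor exposure while keeping starvation at 3 hours. Aim for measurable LC3-II accumulation with little added phosphorylation.

6. **Verify any uncertain band.** Compare wild-type Beclin 1 with nonphosphorylatable S90A, using an easily transfected line to spare your myotubes.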